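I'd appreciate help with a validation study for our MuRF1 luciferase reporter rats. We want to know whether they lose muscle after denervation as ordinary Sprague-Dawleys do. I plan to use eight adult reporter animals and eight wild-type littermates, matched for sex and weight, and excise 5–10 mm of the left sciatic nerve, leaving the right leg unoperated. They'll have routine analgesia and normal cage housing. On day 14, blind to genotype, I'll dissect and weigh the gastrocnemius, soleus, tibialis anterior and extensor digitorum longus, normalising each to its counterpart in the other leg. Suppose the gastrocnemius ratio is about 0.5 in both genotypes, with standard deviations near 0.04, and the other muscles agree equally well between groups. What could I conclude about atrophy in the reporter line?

Your final number starts with loss of nerve supply, so let's follow it from there. All four muscles depend on the sciatic nerve, and a 5–10 mm gap makes meaningful reinnervation within 14 days very unlikely. Their fibres then lose protein, partly through MuRF1. If the reporter had seriously compromised that process, you would expect spared muscle and a higher ratio.

At dissection, you weigh the remaining fibres along with water, connective tissue and any attached tendon. These don't shrink in step with contractile protein, so wet weight can understate its loss. To conceal a genotype difference, though, extra protein loss or sparing would need an opposing change in these components across four muscles, which is implausible.

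You then divide by the right leg, which may carry more load and grow. If it gained a generous 5–10% from loading, a measured ratio of 0.50 would correspond to about 0.53–0.55 against an unaffected reference. That slightly exaggerates the absolute loss, but it applies to both genotypes. Hiding substantial sparing, such as a true ratio of 0.60, would require about 20% extra growth in the reporters' intact legs alone. That is unlikely in two weeks of ordinary housing, and the raw right-leg weights you already collect would show it.

With eight per group and standard deviations of 0.04, the standard error of the difference is 0.02, giving a 95% interval of roughly ±0.04. You could therefore conclude that the reporter line undergoes denervation atrophy comparable to its wild-type littermates at day 14, with the gastrocnemius about half the weight of its counterpart and any genotype difference probably within four to five percentage points. That supports using the line for this model. Whether luciferase faithfully tracks MuRF1 expression is a separate validation.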